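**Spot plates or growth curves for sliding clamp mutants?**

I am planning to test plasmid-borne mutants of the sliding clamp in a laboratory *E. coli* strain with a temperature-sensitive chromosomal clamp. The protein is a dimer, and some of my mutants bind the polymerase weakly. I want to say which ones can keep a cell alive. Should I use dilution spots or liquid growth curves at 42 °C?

Use spots, but add a host that lacks the resident clamp, because neither readout answers your question in the present strain. Clamp mutants can complement a temperature-sensitive host yet fail to support life alone. Inactivated protein need not disappear, and it apparently helps some mutants by forming mixed dimers.

The opposite error is also a risk. In yeast, weakly binding eRF3 mutants can look worse in a temperature-sensitive host than after depletion, possibly because of competition for the partner or their own heat sensitivity. That evidence is thin and may not extend to clamps. Outcomes also vary from lab to lab, so check both your passes and your poorly growing weak binders.

1. Try plasmid shuffling first. Delete the chromosomal gene while a removable plasmid supplies wild-type clamp. Introduce the mutant plasmid, then select or screen for loss of the wild-type one at normal temperature.
2. Verify that survivors have lost the wild-type gene, and confirm by blot that its protein is gone. You will need a tag or size difference to distinguish the clamps.
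3. Spot the resulting strains beside the temperature-sensitive transformants at 42 °C. Carry wild type, empty vector and a partly defective normal binder through the procedure in both hosts. Empty vector should yield no true shuffle survivors.
4. Plate the deletion strains at normal temperature as well.
5. If only weak binders improve in the deletion host at 42 °C, put the temperature-sensitive clamp back and see whether growth falls again. This tests for competition.

Describe a mutant that recovers only when cooler as heat-sensitive. If one cannot replace the wild-type plasmid although your positive control does so readily, conclude that it cannot support life alone under those conditions. For the others, keep matching scores and settle disagreements in favor of the deletion host.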